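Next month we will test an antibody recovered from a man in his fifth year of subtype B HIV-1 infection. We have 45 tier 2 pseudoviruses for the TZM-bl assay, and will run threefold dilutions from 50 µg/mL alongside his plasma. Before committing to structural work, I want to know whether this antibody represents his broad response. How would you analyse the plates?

The standard analysis counts viruses with an IC50, which overlooks any virus on which inhibition saturates short of 50%. An antibody can do that on most plasma-sensitive strains and so appear unrelated to a response it closely follows.

Add an irrelevant antibody and some weakly neutralizing ones to your run. Wherever his plasma has an ID50 beyond 1:100 but your antibody lacks an IC50, view the replicates. Unfinished curves need higher doses, flat elevated ones need lower doses, and those overlying the irrelevant control are resistant.

If curves rise to a ceiling between 20% and 50%, distinctly above that control, reanalyse all 45 viruses at absolute IC20, meaning 20% less infection than without antibody. Doubt any call where the irrelevant antibody gets that far, and verify that the weak antibodies have not turned broad. List maximum inhibition, IC50 and IC80 too.

Finally, check overlap with plasma and rank-correlate IC20 with ID50. Shared calls and a strong inverse relationship suggest, without proving, a common target. If you find both, start the structural work and keep probing his plasma for other specificities.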